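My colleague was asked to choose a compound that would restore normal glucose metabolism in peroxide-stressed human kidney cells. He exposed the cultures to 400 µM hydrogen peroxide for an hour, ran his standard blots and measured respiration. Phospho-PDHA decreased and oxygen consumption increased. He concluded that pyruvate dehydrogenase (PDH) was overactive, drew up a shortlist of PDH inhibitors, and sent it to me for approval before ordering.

The order should wait, because these compounds would probably deepen an existing deficit. Peroxide can inhibit PDH by reversibly oxidizing DLAT at Cys488, Cys586 and Cys618, overriding PDHA dephosphorylation. Respiration can climb anyway as cells draw on glutamine. He should proceed as follows.

1. Establish the direction first, since the purchase depends on it. Assay PDH in mitochondria isolated with phosphatase inhibitors, and normalize to protein. Check every buffer for reductants, which could hide the inhibition. Keep density and timing constant, as cells can remove nearly all the peroxide within half an hour.

2. Examine DLAT in parallel. Cap free thiols with N-ethylmaleimide during lysis, reduce oxidized cysteines with DTT, then tag them with PEG-maleimide, clearing excess reagent between steps. Blot for DLAT alongside a sample without DTT. Divide the intensities of the DTT-dependent shifted bands, up to three, by that lane's unshifted band. A species near 210 kDa on a nonreducing gel supports intermolecular disulfides.

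3. Probe the cause. Inhibition that remains with the kinase inhibitor dichloroacetate points away from phosphorylation. Trolox rescue favors oxidation, though Trolox may also decrease phosphorylation. Most convincingly, replace DLAT with the triple cysteine-to-serine mutant, which should withstand peroxide. Single substitutions give only partial protection. Compare every line with its own untreated control, because the triple mutant starts with higher activity.

4. Confirm flux with a five- to ten-minute carbon-13 glucose pulse, taking the ratio of labeled citrate to labeled pyruvate. Rerun respiration with and without a glutaminase inhibitor, expecting peroxide to lower it when glutaminase is blocked.

Results elsewhere are inconsistent, and the mutant evidence comes from HEK293T cells, so he must test his own line. If activity is down and DLAT is oxidized, he should shortlist compounds that prevent or reverse the oxidation, and rank them by recovered PDH activity.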